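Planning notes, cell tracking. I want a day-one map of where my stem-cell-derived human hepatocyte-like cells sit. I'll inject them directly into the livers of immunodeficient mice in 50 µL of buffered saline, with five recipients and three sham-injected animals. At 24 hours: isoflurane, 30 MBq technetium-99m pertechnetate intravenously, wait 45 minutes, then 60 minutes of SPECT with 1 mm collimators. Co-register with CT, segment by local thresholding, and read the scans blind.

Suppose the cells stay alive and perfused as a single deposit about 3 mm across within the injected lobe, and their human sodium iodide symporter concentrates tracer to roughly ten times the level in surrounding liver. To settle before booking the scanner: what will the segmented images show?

I'll follow the 30 MBq from the vein. Pertechnetate spreads through blood and extracellular fluid, collects in thyroid, salivary glands and stomach, and partly leaves in urine. If liver retains roughly 2–3% of the dose per gram, that is 0.6–0.9 kBq per microlitre. A 3 mm sphere holds about 14 µL, so at tenfold uptake my graft contains roughly 100 kBq.

Could that signal disappear before I record it? The cells don't bind pertechnetate permanently, but continued uptake from blood offsets efflux, and the tenfold contrast already reflects that balance. With a six-hour half-life, I lose only about 13% to decay by mid-scan. At a rough sensitivity of 0.05–0.1%, I should collect on the order of a hundred thousand graft counts or more.

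Next, those counts get blurred. Resolution of around 1 mm, plus breathing motion, will spread some into neighbouring liver. Even if I lose half the excess signal, the deposit remains about five times background. Blurring would have to remove nearly all of it to defeat local thresholding.

My main competitor is the stomach, which could contain tens of times more total activity than the graft. To hide or mimic the deposit, though, it would need to lie within roughly one or two millimetres. That is possible at the back of the left lobe, but nothing here puts the graft there. CT, a local threshold and the sham scans should separate gastric uptake from a liver focus, and I can inject away from that edge.

I expect the segmented images to show one discrete hot spot in the injected lobe of each recipient, roughly 3–4 mm across depending on threshold, with measured contrast somewhat below tenfold. Shams should have no corresponding focus, while all animals show thyroid, salivary, stomach and bladder activity. I would book the scanner.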